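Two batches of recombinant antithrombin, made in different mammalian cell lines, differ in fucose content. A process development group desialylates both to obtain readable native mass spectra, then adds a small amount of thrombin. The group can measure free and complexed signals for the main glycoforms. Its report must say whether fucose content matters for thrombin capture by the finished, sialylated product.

**1. Would equal ratios with and without fucose settle the matter?**

No, they would apply only to desialylated antithrombin. A retained sugar may depend on a removed one. The core fucose of alpha-1-antitrypsin M1V, for example, stops favoring elastase complexes after desialylation, probably because it acts by moving the glycan's sialylated ends. Whether antithrombin behaves similarly has to be tested.

**2. How is that test done?**

Prepare intact and fully desialylated samples of each batch, and react them with an identical substoichiometric quantity of thrombin. Select resolvable glycoforms whose only difference is one fucose (146 Da). Calculate F = (complex/free with fucose)/(complex/free without fucose) for both preparations, with at least three independent repeats.

**3. How should the outcome be reported?**

If both F values, with their uncertainties, are within assay tolerance of one, report no detectable effect on that pair. If only the intact value departs from one, the digestion has hidden an effect, and the product needs separate references. If the intact spectra are unreadable, state that the question remains open for the finished product.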